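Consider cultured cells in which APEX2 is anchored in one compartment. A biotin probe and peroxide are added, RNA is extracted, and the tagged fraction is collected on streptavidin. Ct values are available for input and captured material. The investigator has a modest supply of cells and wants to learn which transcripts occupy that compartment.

Load the cells with 5 mM biotin-aniline, allowing 30 minutes at 37°C before a 10-second pulse of 1 mM peroxide. The choice follows from how tagging happens.

Captured RNA is roughly the amount present multiplied by its chance of being tagged and retrieved. At the 0.5 mM conventional for proteins, probe supply limits that chance, so adding probe increases yield.

Location, however, is inferred from nearby RNA being captured more readily than distant RNA. Extra probe must preserve this contrast. Biotin-phenol at 5 mM erodes it. Biotin-aniline preserves it, perhaps because its radicals are quenched earlier, and by itself it scarcely reduces viability.

Two measurements are therefore necessary. Since each PCR cycle doubles product, percent recovery is R = 100 × k × 2^(Ct_input − Ct_enriched). For equal cDNA fractions, k = (input mass reverse transcribed ÷ pulldown mass) ÷ fraction of eluate reverse transcribed. Contrast is S = R_target ÷ R_distant.

This behavior is established only in HEK293T cells. Elsewhere, test both concentrations and accept 5 mM when R_target grows while S holds.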